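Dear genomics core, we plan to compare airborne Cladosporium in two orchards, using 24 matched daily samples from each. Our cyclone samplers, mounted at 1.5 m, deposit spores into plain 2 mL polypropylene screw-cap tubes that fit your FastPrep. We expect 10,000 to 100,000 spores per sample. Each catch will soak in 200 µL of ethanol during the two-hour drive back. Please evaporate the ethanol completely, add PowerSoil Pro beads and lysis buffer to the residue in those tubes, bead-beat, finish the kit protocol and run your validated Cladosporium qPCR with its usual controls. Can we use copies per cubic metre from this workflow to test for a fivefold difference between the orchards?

PowerSoil Pro was designed to recover DNA from tough cells in a dirty matrix. It works when the whole sample meets the beads, the lysis chemistry is undisturbed, and enough DNA reaches the column for reproducible recovery. Each condition can be checked for a dried cyclone catch.

The ethanol soak could make spores leak DNA, which would matter if the liquid were poured off. Here it is evaporated, and lysis takes place in the same tube, so both spores and released DNA remain. Complete drying also removes any solvent interference. Plain polypropylene can retain traces of DNA, but lysis buffer and bead-beating scour the wall, and most DNA should still be inside spores when beating starts. Melanized Cladosporium walls call for exactly this mechanical treatment, and the screw-cap tubes fit the instrument.

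Biomass is much lower than in soil, so the numbers need checking. At 10,000 spores, a pessimistic 10% recovery and 2 µL of a 100 µL eluate give about 20 genomes per reaction, and many more copies for a ribosomal target. Dust and pollen could inhibit amplification, but the kit handles far heavier loads, and the assay has its usual controls. Incomplete recovery shared by both orchards cancels in their ratio.

Daily weather moves spore counts considerably, which matching by day helps absorb. Even if the daily orchard ratio has a standard deviation of one natural log unit, 24 pairs give a standard error near 0.20, against 1.61 for a fivefold difference. Halving the effective sample size for correlation between successive days raises this only to 0.29.

Yes, the workflow can be run as written, with log copies per cubic metre compared between the two orchards as daily pairs. It is very likely to detect a true fivefold difference.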